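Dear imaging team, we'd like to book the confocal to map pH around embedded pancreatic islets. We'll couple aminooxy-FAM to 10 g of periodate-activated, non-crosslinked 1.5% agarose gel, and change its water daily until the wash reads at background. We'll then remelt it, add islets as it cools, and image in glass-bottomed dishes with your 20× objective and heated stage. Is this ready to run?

Thanks for the details. The optics are fine, but your stopping rule measures what is coming out of the material, while the experiment depends on what stays in. When release is slow, a day's wash can fall below detection with a substantial reservoir still inside.

Labeled agarose has such a reservoir, probably because its hydrogen-bonded structure holds unreacted dye. Bound FAM is confined to chain ends, so a small residue can make up a sizeable share of the signal, even after weeks in occasionally changed water. You could pass the batch, then record dye redistribution as a pH gradient while exposing the islets to free label.

Please replace the water changes before any islets go in. Rinse the gel with water, acetone and a little DMSO, then dissolve it fully in 20 mL DMSO, which takes about 90 minutes. Add acetone until nothing more precipitates, filter, rinse and soak overnight in 200 mL acetone. Finish with 50 mL water, 100 mL acetone and two days of air-drying in the dark. Agarose treated this way has no detectable mobile dye.

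Then bring us a cell-free 1.5% gel under water, plus a water-washed control. We'll bleach several 10 µm spots about 100 µm above the glass and follow recovery for 500 seconds, extending one run to two hours. If the control recovers and your purified gel doesn't, we'll confirm the islet booking.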